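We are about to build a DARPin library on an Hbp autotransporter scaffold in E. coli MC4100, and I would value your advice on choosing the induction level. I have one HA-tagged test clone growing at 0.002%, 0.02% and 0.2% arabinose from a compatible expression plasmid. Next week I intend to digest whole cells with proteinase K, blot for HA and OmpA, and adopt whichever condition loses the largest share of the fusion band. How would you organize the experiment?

I would change your selection rule, because it may reward envelope damage. Heavy expression of folded cargo can let protease reach fusion that never left the periplasm. Roughly half the band can go that way with little change in OmpA.

Begin by obtaining an antibody to SurA or another soluble periplasmic protein. At every arabinose level, split replicate cultures between buffer and 100 µg/ml proteinase K, incubate at 37 °C for 30 minutes, and quench with PMSF. Read HA, OmpA and SurA from the same tubes, since background loss at one dose cannot stand for another.

Express surviving HA and SurA as fractions of their buffer controls, F and S. Choose a dose at which S stays high and F falls well beneath it. A dose at which both fall together has shown no display. You can approximate exposure with 1 − F/S, but its assumption of equal internal losses is untested, so ignore small differences.

Commit the library only after unpermeabilized cells stain for HA at that dose, judged against displayed and periplasmic controls.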